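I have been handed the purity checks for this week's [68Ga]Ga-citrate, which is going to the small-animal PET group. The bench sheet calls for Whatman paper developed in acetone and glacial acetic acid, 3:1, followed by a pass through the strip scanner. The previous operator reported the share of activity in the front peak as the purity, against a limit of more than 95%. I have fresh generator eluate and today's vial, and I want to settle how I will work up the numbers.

These traces arise because the solvent carries different forms of gallium different distances, and the scanner records where the activity ends up. The front peak measures purity provided that unlabelled gallium stays out of it.

I know of one way that can fail. When paper is developed in aqueous acetate buffer, free gallium can appear at both Rf 0.2 and 0.95 or thereabouts, with the second portion hidden by the citrate. That would call for iTLC-SG, where the buffer puts free gallium near 0.1 and product near 0.9.

My sheet, however, specifies acetone and glacial acetic acid. In that solvent, paper holds free gallium around 0.3 and lets the product reach the front. The troublesome pairing is absent, so I will follow the sheet.

1. I will mix three volumes of acetone with one of glacial acetic acid.
2. I will run eluate and product on separate strips as ordinary controls. Experience with these systems varies between laboratories, so I want to see for myself that the eluate gives one slow peak and nothing at the front.
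3. I will spot a few microlitres of each batch and develop over about 8–10 cm, exactly as for the controls.
4. I will scan each strip and set the boundary on the baseline between the two control positions.
5. I will correct for background and decay, calculate 100 × front-region counts / total strip counts, and compare that with the limit.
6. For a separate colloid figure, I will develop an iTLC-SG strip in acid-citrate-dextrose solution A and take 100 × origin counts / total strip counts. Both soluble forms move to the front there, so it tells me nothing about free gallium. Colloid should already fall outside my product region on the paper, and I will not deduct it again.

The previous operator's calculation was right, and I will report this week's batches the same way.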